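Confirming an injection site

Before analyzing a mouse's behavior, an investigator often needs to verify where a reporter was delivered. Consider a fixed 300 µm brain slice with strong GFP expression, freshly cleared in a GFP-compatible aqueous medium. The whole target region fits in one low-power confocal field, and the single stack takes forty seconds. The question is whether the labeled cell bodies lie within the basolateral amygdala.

Mount the slice in its usual medium, choose a low laser power that avoids saturation, collect the stack and compare the labeled area with atlas landmarks.

When acquisition lasts days or involves many passes, bleaching and room-temperature fading can make later fields look sparsely labeled. Such work benefits from 1% (w/w) EDTP (Quadrol) in the medium, gel and bath. Here, however, a fresh, bright specimen is recorded once in under a minute. There is no appreciable wait or accumulated exposure to distort the pattern, so the standard preparation is sufficient.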